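Fix a hippocampus in ordinary four percent paraformaldehyde, and many neurons that contain nitric oxide synthase will fail to stain for it. Fixation probably conceals the spot that the antibody recognises, and accurate genetic labelling then looks sloppy. Antibodies count only what they can reach.

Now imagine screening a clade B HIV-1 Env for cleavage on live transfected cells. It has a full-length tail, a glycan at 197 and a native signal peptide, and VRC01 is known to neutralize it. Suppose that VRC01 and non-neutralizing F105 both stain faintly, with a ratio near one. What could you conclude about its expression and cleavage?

Again we are reading quantity from one location, where concealment and scarcity look alike. The CD4 binding site is our concealed spot, and the glycan can do what the fixative probably does. You could conclude very little, and rejecting this Env might waste a good one.

A plentiful, efficiently cleaved Env can give just this result, neutralization notwithstanding. There is no fixation to lighten here, so change where you look. Stain with 2G12 and PGT121 for expression. After subtracting background, express cleavage-dependent PGT151 and F105 each relative to that marker. If PGT151 is strong and F105 weak, keep the Env. If it is expressed but binds neither, call it unresolved.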